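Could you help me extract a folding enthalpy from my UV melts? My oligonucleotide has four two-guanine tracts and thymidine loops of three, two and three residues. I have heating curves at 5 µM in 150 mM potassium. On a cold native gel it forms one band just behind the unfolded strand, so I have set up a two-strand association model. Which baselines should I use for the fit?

Your two-residue central loop between three-residue loops suggests, on limited precedent, an anticlockwise chair. That monomer's topology makes it migrate as slowly as multimers, so your band cannot justify a two-strand equation.

First record both heating and cooling at 5 µM, 295 nm and 0.2°C per minute. Hysteresis suggests multimers and precludes an equilibrium fit. If the curves coincide, seek eight imino NMR peaks, several beyond 12.0 ppm, that vanish immediately in D2O. Extra peaks that recede on tenfold dilution indicate multimers, possibly negligible at 5 µM. If these checks agree, fit a unimolecular model.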